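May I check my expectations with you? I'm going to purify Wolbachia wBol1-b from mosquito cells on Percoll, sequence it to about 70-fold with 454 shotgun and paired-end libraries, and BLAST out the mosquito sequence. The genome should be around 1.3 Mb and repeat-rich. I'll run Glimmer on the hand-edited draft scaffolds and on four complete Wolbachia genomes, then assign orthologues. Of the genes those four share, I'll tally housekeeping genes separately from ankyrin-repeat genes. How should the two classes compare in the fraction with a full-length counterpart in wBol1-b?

Let's walk the DNA from flask to tally. Lysis and Percoll select bacteria, each carrying a whole chromosome, so they affect yield and host carryover without favouring particular genes. Residual silica could hamper library enzymes, but we would see that as a poor library. Shearing and bead cleanup select by size, and emulsion PCR biases coverage somewhat in AT-rich DNA. Could that leave ordinary genes in gaps? At 70-fold Wolbachia coverage, even a region sampled at a fifth of the average gets 14-fold. We would need tens of kilobases of unique sequence missing to move the housekeeping fraction by several points, whereas our breaks should fall mainly at insertion sequences, prophage and long tandem repeats.

Next, 454 chemistry miscounts homopolymers, which are common in this genome, and Glimmer will turn a resulting frameshift into a shortened or split gene. Depth and hand editing should leave only a few percent of genes affected at most, though long ankyrin genes are more exposed.

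Then we have the mosquito filter, which could discard real bacterial sequence, because mosquito assemblies can contain Wolbachia-like DNA and eukaryotes have ankyrin repeats too. A stringent nucleotide search won't confuse such distant ankyrins, and transferred sequences should affect few loci. We can recover those by checking rejected sequence against Wolbachia and its paired-end links.

So we should expect nearly all the shared housekeeping genes, roughly 95% or more, to have full-length counterparts, and a lower fraction of the ankyrin genes, which readily gain or lose repeats, diverge and become disrupted. Requiring presence in all four references selects a small, relatively conserved ankyrin set, so the difference may be modest and rest on a few genes. Assembly trouble could exaggerate it, so we should score genes at contig ends or doubtful homopolymers as unresolved until PCR and Sanger sequencing settle them.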